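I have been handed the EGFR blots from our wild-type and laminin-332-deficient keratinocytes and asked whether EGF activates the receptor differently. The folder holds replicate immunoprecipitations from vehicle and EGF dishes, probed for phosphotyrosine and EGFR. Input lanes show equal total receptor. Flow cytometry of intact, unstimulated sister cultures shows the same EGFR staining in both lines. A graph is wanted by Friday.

Can I trust phospho/total here? It misleads when losing a matrix protein changes the share of receptor that ligand can reach. But staining intact, resting cells measures that surface pool, and it matches between lines, as does total EGFR. Adjusting for it would just divide by one.

I will use the ordinary analysis. I'll divide phosphotyrosine by precipitated EGFR, subtract the vehicle value, and express the result relative to wild type within each experiment. Then I'll graph the replicates with their mean and read any difference as a difference in activation.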